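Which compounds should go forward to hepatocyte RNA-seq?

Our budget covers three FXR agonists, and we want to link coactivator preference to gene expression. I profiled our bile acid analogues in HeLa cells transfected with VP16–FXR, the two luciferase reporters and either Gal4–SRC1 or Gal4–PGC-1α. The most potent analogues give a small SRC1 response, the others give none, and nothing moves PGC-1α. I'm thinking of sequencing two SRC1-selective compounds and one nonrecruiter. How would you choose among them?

Hold off, because those categories may come from your transfection mix. It lacks FXR's partner, RXR. Gal4 removes the need for RXR in DNA binding, yet recruitment can still depend on it. Without extra RXR, potent agonists can look SRC1-selective and weaker ones can look inert. You could end up sequencing compounds that differ only in potency.

Repeat a small panel of vehicle, a strong agonist and a weak agonist against both coactivators. Include wells without RXR and wells with unfused RXRα plasmid titrated around 5 ng per 96-well transfection, holding total DNA constant. Dose at 24 hours and read at 48. Express firefly/Renilla relative to vehicle for the identical mix, checking the baselines too. Evidence across constructs is limited, so this tells you whether yours are affected.

If they are, reprofile every analogue at the lowest reliably effective RXR dose, with an empty VP16 plus RXR control. Choose compounds whose preferences persist across concentrations, remembering that RXR may contribute its own coactivator contacts.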